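# A multisite allele can lose substitutions during integration even when marker exchange and PCR look correct

In budding yeast, when an allele carrying dispersed point mutations is integrated into a heterozygous deletion diploid, the final strain does not always carry them all. Marked linear fragments with phosphorylation-site substitutions spread along the essential gene *CDC24* replace the deletion marker and pass locus PCR, yet the resulting haploids read as wild type at one or both of the two sites nearest the 5′ end. The downstream substitutions are retained.

This is easy to miss because the design seems to guarantee complete transfer: with the gene deleted from the target chromosome, you would expect every mutation to enter together. However, marker exchange and PCR show only where the marker landed, and sequencing the input plasmid verifies only what you supplied. A strain can pass all three checks and still lack some substitutions, so its normal growth says nothing about mutating those sites. Nor does a loss show that a site matters. A plasmid-borne *CDC24* allele built to include both lost substitutions also supports normal growth.

The cause is unknown. Recombination or repair using the wild-type chromosome is one possibility. Another is that some coding sequence remains at the deleted locus, allowing crossovers that leave out the 5′ substitutions.

Whatever the cause, sequence the whole allele from genomic DNA of each final haploid that you will use, and compare it with the input construct. Any designed substitution that reads as wild type is untested in that strain.

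If sites keep being lost, a workable alternative is to supply the complete allele on a centromeric plasmid, which needs no integration. Transform the heterozygous deletion diploid, sporulate it, and recover haploids carrying both the deletion and the plasmid. Better retention by this route isn't established, so sequence the allele from these haploids too. You also give up the native locus and a fixed copy number, which makes the wild-type gene on the same vector a sensible control.

The loss is known for *CDC24* with one fragment design. How often it happens, and whether it extends to other genes, other designs or tightly clustered substitutions, isn't established. Integration remains fine when the final strain's sequence confirms every intended change. By default, treat a marker-positive, PCR-positive integrant as having an unconfirmed genotype, and sequence the whole allele before interpreting its phenotype.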